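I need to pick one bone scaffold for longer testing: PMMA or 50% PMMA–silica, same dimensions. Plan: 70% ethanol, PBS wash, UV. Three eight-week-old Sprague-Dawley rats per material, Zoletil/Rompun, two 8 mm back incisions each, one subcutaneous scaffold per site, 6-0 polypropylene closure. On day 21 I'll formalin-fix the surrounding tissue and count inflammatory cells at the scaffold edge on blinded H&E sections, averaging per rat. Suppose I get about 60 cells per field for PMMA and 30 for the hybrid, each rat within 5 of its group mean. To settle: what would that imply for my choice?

Your count responds to inflammatory cells gathered at the scaffold edge, whatever drew them there, so consider the surgery first. Incision, pocket dissection and sutures can all leave some inflammation at three weeks. However, both groups get the same procedure and implant dimensions, polypropylene is fairly unreactive, and the acute wound response should have largely subsided. If the hybrid had no advantage, you would expect similar counts in both groups. For surgery to explain your result, it would have to add about 30 cells per field consistently to the PMMA rats alone, which is unlikely. A sham would show how much of each count is wound background, but it would not change the ranking.

The signal could also be hidden if cells came away with the scaffold during removal or processing. That would matter if the hybrid took about half of the interface cells with it. Such loss should generally show as a torn or missing tissue lining, so you can check it on the same slides. With intact interfaces, it is a poor explanation for a consistent twofold gap.

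With rats at 55 to 65 for PMMA and 25 to 35 for the hybrid, I would take the PMMA–silica hybrid into longer testing. The reasonable reading is that, as prepared, it provokes about half the local inflammatory cell density at 21 days. That supports better soft-tissue tolerance, while bone integration and mechanical performance remain questions for the longer study in a bone site.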